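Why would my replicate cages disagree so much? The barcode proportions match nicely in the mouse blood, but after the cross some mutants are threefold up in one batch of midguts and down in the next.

My best bet is a sampling bottleneck. Blood contains millions of parasites, but each oocyst comes from one zygote, so a mutant at 1% among 500 oocysts has only about five founders, and threefold swings arise by chance.

I would check these in order:

1. Too few oocysts. Multiply the mean count by the guts pooled and each mutant's input frequency. If the rarest mutants swing most, this fits. Aim for at least 100 oocysts per mutant per replicate by pooling more guts or using smaller, more even mutant pools.
2. Too little template. Midgut DNA is mostly mosquito, so run independent PCRs from the same extract. If they disagree, use more DNA, reduce the cycles and pool three reactions.
3. The female donor line. A berghei map2 knockout background may impair sporozoite development despite normal blood growth. If each mutant carries one background and one target barcode, the background should stay near 50% of reads. If it falls or turns erratic in mosquitoes, treat hits as provisional and change donors, preferably to a hap2 knockout.
4. Differences between feeds or harvests. Suspect this if abundant mutants also swing despite consistent PCRs. Feed cages on the same mice, keep temperatures matched and dissect on the same day, since barcode copies increase as oocysts grow.

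Start with the repeat PCRs, the founder calculation and the background share, as none needs new mosquitoes. If you cannot raise oocyst numbers, use more cages, analyse log ratios against input, and retest interesting mutants individually. Several differently barcoded neutral controls will show how much movement is just noise.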